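Agreement is weak evidence when one hidden circumstance could produce every agreeing result.

In laboratory evolution, a mutation shared by all the best clones seems proven beneficial. It may instead have swept the starting library, possibly through a cloning bottleneck, and simply been inherited. Sequencing unselected clones exposes this, whereas sequencing more winners does not.

In eye imaging, an apparent tissue gap can recur in every viewing plane because collagen changes light to a polarization that the scanner misses. Further views repeat the error, while a detector sensitive to both polarizations removes it.

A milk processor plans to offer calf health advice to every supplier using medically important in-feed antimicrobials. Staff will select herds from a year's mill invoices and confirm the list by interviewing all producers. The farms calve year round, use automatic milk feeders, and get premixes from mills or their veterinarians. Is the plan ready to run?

Not yet, because one circumstance can silence both sources. Premix bought from a veterinarian escapes mill billing and can go unreported, so the interview, like another winner or viewing plane, repeats the error. Farms treating calf outbreaks could be passed over for advice.

However well invoices and interviews agree, their list is a minimum, and limited evidence suggests that it can lack half the eligible herds. Before selecting farms, obtain consent to see prescriptions and sales at each supplier's veterinary practices. Ask specifically about veterinarian-supplied products stirred into feed or milk, and invite every herd with a recorded purchase or reported use.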